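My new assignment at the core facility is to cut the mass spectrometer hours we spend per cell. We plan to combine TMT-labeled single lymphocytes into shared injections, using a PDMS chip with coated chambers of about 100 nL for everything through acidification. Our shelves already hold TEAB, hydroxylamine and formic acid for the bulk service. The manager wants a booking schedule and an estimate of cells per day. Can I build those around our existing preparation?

Multiplexed data depend on each cell's peptides reaching the pool with their leftover tag quenched. Our bulk recipe puts that delivery at risk: hydroxylamine followed by formic acid in PDMS makes bubbles and turns channels dark. Displaced samples or blocked outlets would eat into the instrument time I'm trying to save.

I'll write the chip service around Tris instead. After an hour of labeling in 100 mM TEAB with 10% acetonitrile, each chamber gets 20 nL of 200 mM Tris and another hour. Then I'll add 10% formic acid until it reaches 5% and allow 55 minutes at 40 °C. That comes to nearly three hours of incubation.

Is this sure to work? I can rely on the substitution to prevent the bubbling and darkening under these conditions while allowing efficient labeling. It isn't established that Tris yields more protein identifications, so I won't advertise that. Nor is the minimum time for a complete quench settled, so I can't borrow hydroxylamine's shorter wait to improve my throughput estimate. The whole hour goes into the schedule.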